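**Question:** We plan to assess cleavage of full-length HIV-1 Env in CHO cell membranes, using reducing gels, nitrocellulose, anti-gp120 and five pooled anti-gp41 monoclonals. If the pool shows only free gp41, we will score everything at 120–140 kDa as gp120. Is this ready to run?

**Best answer:** You would be letting a reagent's success on one form vouch for another. Recognition depends on local features, so an unrecognised form gets scored as absent. In sugar analysis, an enzyme that removes terminal galactose from ordinary standards leaves it on certain zebrafish egg chains, which then seem to have none.

Free gp41 is your ordinary standard, and missed precursor would inflate cleavage. For CHO membranes this is only a suspicion, resting on unexplained behaviour in one viral clone.

There, an anti-gp41 cocktail can stain gp41 strongly yet miss probable uncleaved gp160 near 140 kDa. So treat any upper band as putative precursor. Add a blot with 2F5, against gp41's membrane-proximal external region, at 2 µg/ml, after confirming its epitope. Include known gp160 and Env-free membranes. Even faint specific staining of the upper band alone supports precursor.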